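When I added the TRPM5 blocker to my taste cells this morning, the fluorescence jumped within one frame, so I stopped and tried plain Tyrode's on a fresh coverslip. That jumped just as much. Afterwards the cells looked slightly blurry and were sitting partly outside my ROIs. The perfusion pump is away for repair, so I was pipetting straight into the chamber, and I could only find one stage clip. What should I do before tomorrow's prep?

Secure the chamber first, because this is almost certainly movement from pipetting. Plain Tyrode's gave the same jump, and the blur and displaced ROIs show that the cells shifted both sideways and in focus.

Borrow a second clip, or fix both sides of the chamber to the stage with tape or modelling clay. Check that the coverslip can't slide within it, too. A few dabs of vacuum grease will hold a loose one.

Then make the additions gentler. Add a 2x solution slowly down the wall into an equal bath volume, over about ten seconds, without touching the chamber. Match the temperature and DMSO concentration, particularly as TRPM5 is temperature sensitive. If you need washout, a raised syringe with tubing and a stopcock gives you gravity perfusion at around 1 mL per minute, with suction on the far side.

You can test all this today without using any taste cells. Focus on dried fluorescent beads or a marker spot on a coverslip and record several mock additions. If the image moves, keep tightening things until it stays in place and in focus.

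Tomorrow, record a minute of baseline and add vehicle first, moving on to the blocker only once that trace stays flat. If the whole field shifts together, the chamber or coverslip is still loose. If individual cells move, the problem is adhesion, so coat the coverslips with Cell-Tak or poly-L-lysine beforehand and allow 20 to 30 minutes for settling. If hand additions still disturb them, switch to the gravity line.

Image registration may recover the sideways shift in this morning's recordings, but it won't fix the focus change, so treat the blocker as untested.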